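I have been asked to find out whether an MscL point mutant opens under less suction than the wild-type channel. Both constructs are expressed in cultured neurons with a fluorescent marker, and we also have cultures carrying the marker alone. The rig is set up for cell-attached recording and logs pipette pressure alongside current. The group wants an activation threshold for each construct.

My instinct is to take three ramps and trust the first, while the patch is fresh. But early suction often evokes partial responses, bursts of small events whose threshold barely differs between variants. The mutation's effect may appear only in the full responses that emerge with repetition, which are larger, less noisy and close sharply on release. If I discarded those as drift, I could nearly double a sensitive mutant's threshold and call it wild-type.

So I need to do the following.

1. I will match pipettes at 6–10 MΩ and use pilots to fix the ramp rate, rest interval and maximum cycle count, starting with about ten cycles.
2. I will ramp to about 150 mmHg, continuing through flickers, then release and allow recovery. I will repeat until I have several full responses or reach my limit.
3. I will classify each waveform with construct and pressure hidden, rejecting sweeps that fail to return to baseline.
4. I will read the measured pressure at the first evoked current or clear change in slope.
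5. I will average the classes separately within each patch, since pooling dilutes the difference, and compare full thresholds using cells as replicates.
6. I will also report partial thresholds, cycles to conversion and the fraction never converting. A missing full threshold stays missing.

Marker-only cells get identical stimulation and should show no comparable current. Plotting threshold against cycle will tell me whether full responses have settled. The cytoskeleton probably resists stretch at first, but the evidence is thin, so I will check that excised patches match my full thresholds.

For comparison with published values, I can estimate tension as τ = γ + rP/2, with adhesion γ of 1.6–3.7 mN/m, tip radius r and suction P (133 Pa per mmHg). If the group later asks about undisturbed neurons, the early sweeps may matter more.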